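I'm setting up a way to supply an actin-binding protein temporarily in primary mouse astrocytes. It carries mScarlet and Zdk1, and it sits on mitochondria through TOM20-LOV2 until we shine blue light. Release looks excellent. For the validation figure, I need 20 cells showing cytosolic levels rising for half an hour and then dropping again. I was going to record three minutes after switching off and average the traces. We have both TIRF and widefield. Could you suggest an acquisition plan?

Your main risk is that the protein will not go back. LOV2 reverts in tens of seconds, but recapture also needs accessible anchors and mobile cargo. Plain TOM20-LOV2 tends to aggregate, so excellent release can be followed by little recovery. The evidence is narrow, covering one cargo in one human line, so test your own cells first.

1. Pilot the full half-hour exposure, using the measurements below. If recapture is complete, keep your anchor.

2. Otherwise, rebuild it in the order TOM20, coiled-coil linker, moxBFP, coiled-coil linker, LOV2, and repeat the pilot. Take moxBFP images last, because exciting it activates LOV2.

3. Record at least 40 cells to obtain your 20. Even with the rebuilt anchor, plan on losing about half after long illumination.

4. Keep the light dim and wait much longer than three minutes. Start with about 3 µW near 427 nm for 30 minutes, three decreasing steps over 10 minutes, and 33 minutes of darkness. Calibrate the power against release on your microscope.

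5. Use widefield epifluorescence, since TIRF intensities can be too variable to pool across experiments. Take the minimum intensity in a region clear of the nucleus and dense mitochondria, and correct for bleaching.

6. For each cell, calculate R = (F_lit − F_end)/(F_lit − F_base), where base is before light, lit is full release and end is after darkness. A value of 1 means complete recovery, and 0 means none. Confirm that mitochondria regain cargo, and look for aggregates. In any decay fit, let both rate and plateau vary.

7. Show individual traces and state how many cells failed. An overall average would make successes and failures look like partial recovery everywhere. If you later ask whether actin changes reverse, use only cells that recaptured, or leftover free protein could pass for a lasting cellular response.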